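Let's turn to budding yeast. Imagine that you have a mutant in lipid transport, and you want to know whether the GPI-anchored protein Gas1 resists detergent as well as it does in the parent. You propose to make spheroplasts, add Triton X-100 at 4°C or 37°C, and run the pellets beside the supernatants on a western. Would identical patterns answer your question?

Notice the 33-degree gap between your tubes. Two strains can agree at both ends and part company in the middle. In the parasite Lotmaria passim, acylated reporters do exactly that: at 20°C they mostly pellet in wild type but dissolve in the LpBBS2 mutant. If looser raft association is responsible, the endpoints miss that entirely. Yeast may have its own informative temperature, so try 20°C, cooling if Gas1 dissolves in both strains and warming if it dissolves in neither. Then hold that temperature, replicate, and judge your mutant by its pellet-to-soluble ratio there.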